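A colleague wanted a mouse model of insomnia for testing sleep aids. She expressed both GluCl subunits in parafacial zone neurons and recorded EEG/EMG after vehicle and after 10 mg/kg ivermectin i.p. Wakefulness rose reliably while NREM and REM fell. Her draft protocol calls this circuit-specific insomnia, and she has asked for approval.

Withhold that label and validate a lower dose first. Mice lacking functional GluCl can also lose NREM and REM to wakefulness at 10 mg/kg, just as reliably, so her comparison establishes nothing about the circuit.

She should try 5 mg/kg, confirming that it suppresses the target cells yet spares sleep in identically operated β-only mice. Both checks matter because dosing evidence is sparse, and halving again to 2.5 mg/kg risks losing any effect. The circuit's contribution is then ivermectin minus vehicle in two-subunit animals, less the same difference in controls.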